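Dear student,

A neutralization assay is meant to tell us which viral strains an antibody acts on. Usually a strain counts only if inhibition reaches 50%. But some antibodies level off below that, at any dose, so their real activity is entered as resistance and their reach is understated.

Something similar happens when mammary progenitor cells are counted by the visible structures they grow in gel. Those making tiny clones leave wells that look empty, although replating the contents produces colonies. In both assays, a negative can merely mean that something real didn't qualify. That brings me to your proposal.

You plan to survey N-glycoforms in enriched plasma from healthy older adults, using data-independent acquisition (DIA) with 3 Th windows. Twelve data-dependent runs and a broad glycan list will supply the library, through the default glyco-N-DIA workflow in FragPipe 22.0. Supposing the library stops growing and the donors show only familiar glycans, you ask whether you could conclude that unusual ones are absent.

Your signals can be counted only if they have first been admitted to a reference list. If admission favours familiar things, the results will seem to confirm that everything is familiar.

Your equivalent of half-inhibition, or of visible size, is an identifier in the UniMod modification database. This workflow drops glycans without one at export, costing nearly half the identifications in plasma. Further runs or a longer glycan list cannot restore them, so a plateau wouldn't establish absence.

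Unlike the immunologist, you have no threshold to lower. Go back to the material, as in replating, and search the DIA spectra directly in Byonic, with precursors computed from MS1, two per scan, at a 1% false discovery rate. DIA-Umpire yields roughly a quarter as much, and passing DIA to MSFragger as data-dependent data nearly fails. Byonic's error control here concerns peptides, so inspect Y ions and monoisotopic assignments before claiming any unusual glycan.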